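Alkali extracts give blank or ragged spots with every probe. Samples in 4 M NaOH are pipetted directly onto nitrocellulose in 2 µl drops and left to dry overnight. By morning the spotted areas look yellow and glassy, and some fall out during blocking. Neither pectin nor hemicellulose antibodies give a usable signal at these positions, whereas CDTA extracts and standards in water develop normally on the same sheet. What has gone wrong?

The 4 M NaOH is destroying the nitrocellulose. Strong alkali degrades the membrane and becomes even more concentrated as the drop dries, leaving the yellow, glassy patches that fall out. Your CDTA extracts and standards show that the antibodies and detection are working.

Lower the alkali concentration before spotting onto a fresh sheet. I'd neutralise first, but there are three good options:

- To neutralise, put 100 µl of extract on ice and slowly add about 23 to 25 µl of glacial acetic acid, checking for pH 6 to 7 on paper. If it contains borohydride, it will fizz, so use an open tube in the hood. Dilute at least tenfold in water, because the resulting salt interferes with binding.
- For concentrated extracts, simply dilute 50-fold or more in water. This brings the NaOH below 0.1 M, though you may lose scarce epitopes.
- For weak extracts, neutralise, dialyse against water in 3.5 kDa tubing, freeze-dry and redissolve at about 1 mg/ml. This is also the fallback if salt still gives ring-shaped spots.

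Some hemicelluloses precipitate on neutralisation, so spot promptly and resuspend any cloudiness, since spinning it out could discard your antigen.

Before committing all the samples, spot 1 µl of one neutralised extract at 1:10, 1:50 and 1:250. Alongside it, put a xylan or xyloglucan standard in water and the same amount in neutralised, equally diluted extractant. Dry for an hour or two and probe as usual. If the standard is weaker in extractant, there is still too much salt, so dilute further or dialyse. If both standards work but the extract is blank, concentrate it by the dialysis route.

Even with the membrane intact, expect JIM7 and LM20 to stay negative on these fractions, because alkali removes the methyl esters they need. Use LM19 for homogalacturonan, and judge success with a hemicellulose probe such as LM25 or LM11. Your remaining extracts should still be usable if they have been kept cold.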